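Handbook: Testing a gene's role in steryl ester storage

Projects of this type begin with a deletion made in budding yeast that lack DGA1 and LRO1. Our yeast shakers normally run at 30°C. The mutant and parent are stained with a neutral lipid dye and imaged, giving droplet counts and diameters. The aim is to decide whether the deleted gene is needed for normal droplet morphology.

These strains make no triacylglycerol, which leaves so little to see at 30°C that even seipin deletion appears nearly normal.

1. Culture them at **37°C for 24 hours**. Steryl ester accumulates, droplets multiply and seipin defects become pronounced.
2. Confirm survival and stationary phase, because heat sensitivity would distort the comparison.
3. Run a matched sei1Δ strain and 30°C duplicates. A negative counts only when warming adds droplets to the parent and sei1Δ shows both undersized and supersized ones.
4. State the conditions with your conclusion, because genes outside the seipin complex may behave differently.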